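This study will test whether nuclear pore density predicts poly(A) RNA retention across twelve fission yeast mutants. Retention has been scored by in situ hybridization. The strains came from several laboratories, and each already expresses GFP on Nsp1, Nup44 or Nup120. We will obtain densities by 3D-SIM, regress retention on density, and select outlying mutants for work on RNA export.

The natural first move is to regress on raw densities, but outliers could then reflect their labels. Counts differ reproducibly among tagged nucleoporins, and matching brightness or subcomplex does not remove this.

We will therefore move Nsp1-GFP into every mutant. The predictor will be density divided by the mean of stage-matched Nsp1-GFP wild type from the same experiment. Any confirming marker will receive its own replicated baseline, imaged beside Nsp1-GFP, and only ratios will be compared. This also measures the offset locally, since existing evidence covers just one pipeline.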